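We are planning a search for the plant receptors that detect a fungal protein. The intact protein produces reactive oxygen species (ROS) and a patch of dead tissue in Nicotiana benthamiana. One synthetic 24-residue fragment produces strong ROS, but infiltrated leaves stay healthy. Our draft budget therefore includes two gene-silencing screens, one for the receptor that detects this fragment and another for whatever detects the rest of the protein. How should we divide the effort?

Start from what generates the observations. A response depends on sequence, format and dose. Making the fragment removed other sequence and also made the segment a free peptide, which can retain ROS activity without killing. Healthy leaves therefore cannot establish a second epitope.

To isolate format, hold sequence and dose fixed. Purify the segment fused to His-tagged maltose-binding protein (MBP). Infiltrate it beside free peptide, MBP alone and full-length fusion, all at 1 µM if that comfortably exceeds the intact protein's half-maximal dose. If the segment's fusion repeatedly kills and MBP does not, begin with one screen.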